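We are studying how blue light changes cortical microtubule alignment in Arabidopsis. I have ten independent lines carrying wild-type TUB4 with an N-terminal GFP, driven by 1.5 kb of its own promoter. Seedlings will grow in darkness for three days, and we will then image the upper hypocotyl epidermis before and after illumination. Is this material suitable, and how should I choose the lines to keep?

This fusion causes trouble when the target is the root. There it remains mostly in the cytosol, and replacing Thr166 with alanine is the way to get it into filaments. You are imaging the hypocotyl, an aerial tissue where wild-type GFP-TUB4 labels microtubules, so carry on with the lines you have.

Grow all ten under your experimental conditions and inspect the upper hypocotyl. Keep two or three that show sharp filaments with little diffuse fluorescence. To compare them, draw a line across each cell, count the filaments it crosses and divide by its length. Verify with a separate microtubule label that the bright tracks are the structures you want.

Next, grow your choices beside untransformed seedlings and discard any with stunted hypocotyls or twisted cell files, since microtubule markers sometimes cause helical growth. Then record filament angles relative to the cell's long axis before and after the light treatment. GFP excitation is itself blue light, so take the baseline image promptly and include controls that receive only the imaging exposures.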